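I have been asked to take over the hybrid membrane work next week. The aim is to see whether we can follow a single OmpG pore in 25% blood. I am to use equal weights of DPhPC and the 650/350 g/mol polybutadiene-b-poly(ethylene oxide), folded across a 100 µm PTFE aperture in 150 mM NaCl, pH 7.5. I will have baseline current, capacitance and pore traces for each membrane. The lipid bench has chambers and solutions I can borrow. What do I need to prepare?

First I must make up 4% v/v hexadecane in pentane, with no silicone oil, for pretreating the aperture. If the lipid bench already uses exactly that, I can borrow it. If their vial holds hexadecane/silicone oil, it stays with them, because this hybrid leaks with that mixture even though DPhPC seals. I could easily end up blaming the polymer. The fault might be the silicone or the smaller dose of hexadecane, but my new vial covers both.

I will also want a fresh film and a chamber free of silicone. Traces may be harmless, but cleaning is cheap, and their good lipid seals do not prove the chambers are free of it.

Then I apply one drop, give it about two minutes to dry, and fold the membrane from the blend at 5 mg/mL in pentane. OmpG goes in only once the leak is under roughly 10 pA at 100 mV and the capacitance rules out an oil plug.

Blood will allow about ten minutes at most. When a well-sealed membrane fails around then, I will form another with the same oil.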